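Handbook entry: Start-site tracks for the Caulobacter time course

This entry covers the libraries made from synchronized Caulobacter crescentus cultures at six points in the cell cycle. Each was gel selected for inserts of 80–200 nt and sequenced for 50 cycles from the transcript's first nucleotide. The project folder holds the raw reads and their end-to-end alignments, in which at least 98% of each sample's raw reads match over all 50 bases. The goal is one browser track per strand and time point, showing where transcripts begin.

1. Use the existing alignments. Extra recovery work is needed when short inserts get past the gel, so that reads continue into 3′ adapter and fail to align, which can cost about half a library. Here nearly every raw read matches the genome to its last base, leaving no sizable group of short inserts to recover.

2. Take each read's 5′ coordinate. This is the leftmost aligned base on the plus strand and the rightmost on the minus strand. Only that base marks the RNA's end, so whole-read coverage would blur the peaks.

3. Give a read with n equally good placements a weight of 1/n at each. This keeps repeated loci, such as the rRNA operons, from inflating the total. Save unique-only counts too, so that ambiguous peaks can be recognized.

4. Scale the counts to reads per million mapped, because sequencing depth differs among time points.

5. Export the tracks and inspect a few well-characterized promoters. Peaks at their known starts confirm that strands and coordinates were handled correctly.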